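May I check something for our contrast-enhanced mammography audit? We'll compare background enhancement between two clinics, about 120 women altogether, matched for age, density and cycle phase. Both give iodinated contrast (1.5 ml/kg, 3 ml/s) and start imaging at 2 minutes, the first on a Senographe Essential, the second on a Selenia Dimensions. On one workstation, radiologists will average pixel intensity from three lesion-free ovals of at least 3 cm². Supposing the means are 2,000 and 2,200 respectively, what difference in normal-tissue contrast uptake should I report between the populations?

Your matching and shared injection protocol deal with the main biological differences, but each clinic uses a different manufacturer's system, so population and machine are completely confounded. The GE and Hologic units differ in spectra, filters, detectors and recombination algorithms. Their pixel values have their own scales and offsets, and are not calibrated iodine concentrations. Reading them on one workstation doesn't change that.

An offset of just 200 units would explain your whole result. Recombined images generally place unenhanced tissue at a substantial nonzero baseline, with background enhancement adding relatively little, so the machine difference could easily exceed the biological one or reverse its direction. That baseline also makes the apparent 10% increase meaningless as a percentage of uptake.

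You therefore shouldn't report any uptake difference from these means, or conclude that uptake is equal. Report them as system-specific pixel intensities. For a quantitative comparison, image the same phantom on both units, with known iodine amounts including zero and a range of breast-equivalent thicknesses, then convert your readings to iodine per unit area and account for compressed thickness. Subtracting a fat reference helps with the offset but leaves the scale difference. Otherwise, you would need both populations imaged on the same system.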